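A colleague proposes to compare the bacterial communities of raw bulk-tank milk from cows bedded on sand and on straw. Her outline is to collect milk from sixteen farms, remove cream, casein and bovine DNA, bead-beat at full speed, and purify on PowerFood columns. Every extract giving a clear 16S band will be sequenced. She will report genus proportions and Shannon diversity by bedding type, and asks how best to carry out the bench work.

The main change I recommend is to the lysis. In milk prepared this way, beads alone return smaller Staphylococcus and Streptococcus proportions and lower Shannon values than a combination of enzymes, heat and briefer beating. Your band check would pass both, as their amplicon yields are similar.

Adopt the combination intact. To about 100 µL of depleted suspension, after DNase inactivation, add 450 µL Solution MBL, 100 U mutanolysin and 1 µL lysozyme (25 µg/mL; record whether you take this as stock or final). Shake at 350 rpm for 30 minutes at 37 °C. Add 10 µL proteinase K (12.5 mg/mL) and shake for 30 minutes at 55 °C. Heat at 70 °C for 10 minutes, beat four times for 30 seconds at 6.5 m/s, and purify.

Outcomes differ among labs, so pilot triplicates differing only in enzyme addition, using tank milk and a whole-cell mock containing both genera, Corynebacterium and Gram-negatives. Also try gentler beating on the digested mock, since full speed may be less accurate. Use the setting that best recovers its composition, and drop the enzymes only if they contribute little or worsen the match.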